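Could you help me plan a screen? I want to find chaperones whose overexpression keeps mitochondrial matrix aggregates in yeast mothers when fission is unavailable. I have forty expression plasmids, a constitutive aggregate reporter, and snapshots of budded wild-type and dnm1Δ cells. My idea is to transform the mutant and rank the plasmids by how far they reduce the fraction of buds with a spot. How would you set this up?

Spots reach buds less often once they have gathered into a few bodies. Normally fission and fusion appear to do the gathering, but in dnm1Δ, fusion produces nets that collect aggregates anyway. Your host may therefore have no defect to rescue, and adjusting for bud mitochondrial volume will not expose one.

Screen in dnm1Δ fzo1Δ, which keeps its tubules. Knock out FZO1 after DNM1 to retain mitochondrial DNA, then check morphology and absent fission at ten-second intervals.

Switch to an inducible reporter so that you start with several spots. Induce for 90 minutes, follow their merging for at least 90 more, and score buds from 150–300 cells per strain. First confirm that the empty-vector host transmits more than wild type, because support comes from just one protein and background. Keep dnm1Δ as a morphology reference.

Rank plasmids at matched starting counts, since chaperones may simply reduce aggregation. Retest hits in dnm1Δ mgm1Δ, thought to lack a continuous matrix. Lost rescue would suggest clustering through the matrix, although altered cristae could also explain it. Describe hits as compensating for lost fission and fusion together.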